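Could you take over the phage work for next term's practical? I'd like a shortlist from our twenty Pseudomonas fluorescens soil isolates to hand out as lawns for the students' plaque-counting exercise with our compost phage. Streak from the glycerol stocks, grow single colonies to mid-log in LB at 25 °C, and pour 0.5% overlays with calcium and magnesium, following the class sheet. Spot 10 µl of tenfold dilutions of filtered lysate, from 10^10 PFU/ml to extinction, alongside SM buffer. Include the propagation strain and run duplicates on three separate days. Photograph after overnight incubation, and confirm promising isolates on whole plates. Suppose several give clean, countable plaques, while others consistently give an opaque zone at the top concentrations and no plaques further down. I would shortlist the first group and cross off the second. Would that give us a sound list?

A countable plaque appears when one phage infects a cell and its progeny spread through repeated rounds of infection. A zone under a concentrated spot needs much less. At the top dilution we deliver about 10^8 particles, enough to damage or inhibit cells without productive growth, and the lysate may also carry bacteriocins or lytic enzymes.

Could those effects put a false host on our shortlist? They would fade with dilution, whereas real infection resolves into separate plaques whose numbers fall roughly tenfold at each step. We are diluting to extinction and confirming on whole plates, so we have that distinction covered. The SM spot checks for buffer effects, and plaques from an isolate's own prophages would be unlikely to track the dilutions on an otherwise clean lawn.

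Could we wrongly reject the second group? Their opaque zones might reflect killing from outside, abortive infection, lysogeny or very inefficient growth. Some might even yield plaques at another temperature or in softer agar. That would matter if we were describing the phage's host range, but we are choosing lawns for students following the class sheet. Under every one of those explanations, the students would have nothing to count, so resolving the mechanism would not alter our choice.

Could a technical failure hide good hosts? The propagation strain shows that the lysate and overlays work, calcium and magnesium are supplied, and 25 °C suits these bacteria. Consistency across three days makes one poor culture an unlikely explanation. Isolates may give different apparent titres, but the whole plates will show which dilutions are countable on each.

I am confident that the list would be sound for this purpose, because we are testing the very outcome the students need under the conditions they will use. Go ahead as planned, shortlisting the isolates that give clean plaques on whole plates and crossing off the others as unsuitable for this exercise. The remaining risk is overlooking a marginal host, which costs the class nothing.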